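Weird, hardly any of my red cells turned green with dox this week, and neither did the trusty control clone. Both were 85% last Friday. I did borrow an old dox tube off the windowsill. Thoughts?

The windowsill dox has very probably gone off. It degrades in solution with light and warmth, and your control clone failing too points to a shared reagent.

Make a fresh stock at 1 to 10 mg per ml in water, filter it, and freeze small, foil-wrapped aliquots at minus 20. Then give the control clone fresh dox, borrowed dox or none, at your usual dose, and read it after 24 to 48 hours. Induce your own cells with the fresh stock alongside to save a round.

- If only fresh dox works, you're done, and the tube's owner will want to know.
- If both work, suspect last time's dilution, especially if the borrowed stock has a different concentration.
- If neither works, check the green channel with a known GFP sample, then any medium change since Friday.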